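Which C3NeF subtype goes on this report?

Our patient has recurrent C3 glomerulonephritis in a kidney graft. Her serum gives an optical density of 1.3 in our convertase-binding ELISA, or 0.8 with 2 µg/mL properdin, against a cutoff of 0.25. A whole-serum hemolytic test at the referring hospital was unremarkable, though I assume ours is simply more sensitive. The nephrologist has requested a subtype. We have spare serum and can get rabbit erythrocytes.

Best answer: The customary reading is that two positives mean properdin-independent, but properdin-inhibited antibodies often give two positives as well. They also test negative in whole serum, which could explain the outside result. Your drop in signal cannot decide the matter, because independent antibodies lose some binding too. For now, report both values with the subtype undetermined.

1. Combine her serum 1:1 with normal serum to replenish C3. Form convertases on rabbit erythrocytes under C5 blockade, and develop lysis afterward.
2. Follow activity over time with and without Salp20, a properdin inhibitor, at 6.25 µg/mL of undiluted serum. This is the decisive comparison.
3. Score when control lysis is back at baseline. Expect about 30 and 40 minutes normally, but 50 and 60 minutes with Salp20.
4. Express her mean lysis as a ratio to identically treated pooled normal serum in that run. For each condition, call it positive above the healthy donor mean ratio plus three standard deviations, after checking donors for outliers.
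5. Assign inhibited if she is positive only with Salp20, dependent if only without it, and independent if both.
6. Verify with her purified immunoglobulin in properdin-depleted and normal serum. Strong activity in the former with weak activity in the latter still fits inhibited.
7. Titrate properdin during ELISA assembly, covering zero and 0.5–4 µg/mL, and ideally going high enough to bracket half-maximal inhibition (IC50). Subtract her C3b-only background, normalize to zero properdin, and fit a three-parameter logistic curve. Compare the IC50 and confidence interval with functionally typed samples.

At 2 µg/mL, expect an inhibited antibody to lose about half its binding and an independent one a fifth or less. Those guides rest on thin evidence, so calibrate locally and resolve borderline curves by function. Tell the nephrologist that the clinical significance of the inhibited subtype is unknown.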